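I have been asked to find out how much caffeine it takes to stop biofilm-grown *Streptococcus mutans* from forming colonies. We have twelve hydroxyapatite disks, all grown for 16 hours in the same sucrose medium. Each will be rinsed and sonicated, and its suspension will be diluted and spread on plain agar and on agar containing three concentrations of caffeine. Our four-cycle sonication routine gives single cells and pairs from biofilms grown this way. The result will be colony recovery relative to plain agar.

Do I need longer sonication because caffeine is involved? That concern arises when an intact biofilm is exposed. Within four hours, stress can toughen it, apparently through a lectin that fastens cells to the matrix, and a routine set on controls then leaves clumps.

Here the cells first meet caffeine on the agar, after dispersal. Every disk is untreated when sonicated, and each suspension supplies all four plate types, so caffeine cannot affect how well it breaks up. I will use our usual four cycles and divide each dilution-corrected caffeine count by its plain-agar count.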